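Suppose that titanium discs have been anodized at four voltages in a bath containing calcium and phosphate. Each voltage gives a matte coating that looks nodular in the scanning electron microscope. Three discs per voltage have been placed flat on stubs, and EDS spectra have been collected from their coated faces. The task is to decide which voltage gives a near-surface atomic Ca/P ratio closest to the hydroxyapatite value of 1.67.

Base this decision on polished cross-sections. Face-on spectra of rough anodized coatings can give Ca/P ratios up to about 0.5 higher than sections do, enough to change the winning voltage. The gap differs between coatings, so no single correction removes it.

At 12 kV, the beam samples roughly 1–1.5 µm of dense apatite, and more of porous material, blending the layers of a thin coating. On thick coatings, calcium-rich deposits or absorption of phosphorus X-rays by rough features may contribute, although these explanations are untested. A section provides flat geometry and a choice of depth.

1. Before cutting, collect thin-film X-ray diffraction patterns for every voltage. Keep the face-on spectra, but eliminate nothing on their basis alone.
2. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond followed by colloidal silica.
3. Image the layers, measure their thickness, and confirm that the outer edge is intact.
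4. Run at least three separate line scans from metal to resin at 12 kV and 5,000–10,000×, preferably on replicate discs. Take about three points per micrometer on thick coatings and ten on thin ones.
5. Identify the outer layer, where titanium falls and calcium and phosphorus plateau. The surface lies where both drop into the resin.
6. Average the outermost 2 µm, omitting voids and resin. Narrow the window if it reaches the titania-rich inner layer. For a coating about 1 µm thick, use 0.5 µm and expect some mixing.
7. Divide mean calcium atomic percent by mean phosphorus atomic percent for each scan, then report the mean and spread for each voltage.

Check the ranking against diffraction and look for carbonate by infrared spectroscopy, since carbonated apatite can exceed 1.67 and mixtures can match it accidentally. Evidence favoring sections is limited, and their absolute accuracy is unproven. Report the face-on values too, because wet polishing may remove soluble calcium salts.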